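Diamide plates are supposed to pick out Bacillus mutants that tolerate oxidation. I read that a dose which merely delays a broth culture can leave agar completely bare. A crowd of cells probably uses the chemical up, while isolated cells face a continuing supply.

I also read about strand displacement, in which one nucleic acid strand pushes another off its partner. Timings taken from all-DNA reactions run roughly tenfold too fast when the partner is the synthetic mimic PNA, probably in part because stronger pairs must break.

Both forecasts silently keep the conditions in which they were learned.

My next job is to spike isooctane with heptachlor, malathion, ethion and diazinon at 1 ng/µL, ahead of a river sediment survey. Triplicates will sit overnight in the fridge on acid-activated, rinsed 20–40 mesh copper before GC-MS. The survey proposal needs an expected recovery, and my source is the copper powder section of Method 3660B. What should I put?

My source and my vials differ in particle size, and a forecast leans towards its origins. Powder is my broth, or my all-DNA reaction. Those examples promise too much, but this one promises too little, since powder is the destructive case. I could be tens of percentage points low and talk us out of a good cleanup.

Analogy can't supply the number, but coarse granules are known to return 82–92% of all four under these conditions, probably because they offer less surface. I'll put about 85%, for solvent only. After activation I'll rinse three times each with water, methanol and dichloromethane, and I'll compare against untreated spikes using an internal standard added after cleanup. Well below 80%, I'll check particle size, residual acid and copper dose.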